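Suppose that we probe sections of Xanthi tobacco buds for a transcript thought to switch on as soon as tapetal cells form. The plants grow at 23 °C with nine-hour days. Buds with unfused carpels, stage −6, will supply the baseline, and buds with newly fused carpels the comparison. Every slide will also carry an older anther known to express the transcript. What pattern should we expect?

Failed hybridisation is the obvious concern, but the older anther on each slide would expose it. Less obvious is that the baseline is defined by something that has yet to happen in a different organ. A "not yet" category lasts as long as the process behind it, and if that process is slow, the category collects specimens from both sides of quicker events nearby.

Carpel closure is such a process, and tapetum formation falls within it. If the transcript behaves as supposed, we should therefore expect signal in many baseline anthers. Trusting the table, which puts the tapetum at stage −5, we would wrongly conclude that expression precedes the tissue.

Under these conditions the inner tapetum is present about two days before the carpel tips fuse, so "unfused" can understate anther development by about a stage. Pistils of roughly 0.6 and 0.9 mm are both unfused, and both go with an inner tapetum. Stain sections adjacent to those probed, and record carpel fusion, inner tapetum and outer tapetum separately for every bud. Measure its pistil in the sections, and plot signal and anatomy against that length. For the baseline, collect buds with pistils below 0.6 mm and use those whose anthers show no tapetum.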